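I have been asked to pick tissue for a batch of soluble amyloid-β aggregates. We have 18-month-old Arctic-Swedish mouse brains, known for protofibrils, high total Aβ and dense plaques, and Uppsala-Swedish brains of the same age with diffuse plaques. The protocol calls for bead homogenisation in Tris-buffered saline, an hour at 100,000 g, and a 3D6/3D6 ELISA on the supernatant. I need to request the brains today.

I would normally take the protofibril-rich line, a habit that can fail because it ignores how easily plaques disperse. After 16,000 g, fragments of diffuse deposits probably remain suspended, so a rapidly aggregating line can give the strongest signal despite having less total Aβ and fewer small oligomers. Our spin, however, is 100,000 g. That material will go into the pellet, taking the Uppsala-Swedish advantage with it. The usual choice holds, so I will request Arctic-Swedish brains and run our normal dilution series on the extract.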